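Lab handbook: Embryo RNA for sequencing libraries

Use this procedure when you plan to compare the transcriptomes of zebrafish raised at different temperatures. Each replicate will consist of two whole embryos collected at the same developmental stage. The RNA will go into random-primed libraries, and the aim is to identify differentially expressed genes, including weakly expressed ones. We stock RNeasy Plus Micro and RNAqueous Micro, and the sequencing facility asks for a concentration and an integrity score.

1. **Extract with RNeasy Plus Micro, including the gDNA Eliminator column.** At this input, the column alone leaves hardly any genomic DNA, which is worth the small cost in mRNA intactness. RNAqueous may look safer because it includes DNase, but its RNA is still contaminated after that treatment. Never omit DNA removal, since both kits carry over substantial DNA without it.

2. **If you must use RNAqueous, follow its DNase with Heat&Run.** To each 20 µL of RNA, add 1 µL of HL-dsDNase and 2 µL of 10× buffer. Incubate at 37 °C for 10 minutes and at 58 °C for 5 minutes. No cleanup is required. This removes most of the DNA, although some survives.

3. **Test 2 ng of RNA per qPCR reaction, without reverse transcription.** Concentration and integrity scores do not establish that DNA is absent. Assay the gene elfa and the repeat loopern4, with primers that amplify genomic DNA. The repeat has many copies per genome and can give a signal in column-treated RNA that looks clean by elfa.

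4. **Run water and zebrafish genomic DNA with both assays.** Water defines the background. The genomic DNA must amplify, or a negative sample could simply reflect a failed assay.

5. **Read the two assays together.** If neither exceeds water, accept the sample. If only loopern4 is weakly positive, another digest is optional, as it is not known whether such traces alter expression results. If elfa amplifies or loopern4 is strong, digest as in step 2 and retest. If that result persists, try another kit.

6. **Submit the accepted samples for library preparation.** When testing is impossible, extract with RNeasy Plus Micro and give every sample the Heat&Run digest before sending it.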